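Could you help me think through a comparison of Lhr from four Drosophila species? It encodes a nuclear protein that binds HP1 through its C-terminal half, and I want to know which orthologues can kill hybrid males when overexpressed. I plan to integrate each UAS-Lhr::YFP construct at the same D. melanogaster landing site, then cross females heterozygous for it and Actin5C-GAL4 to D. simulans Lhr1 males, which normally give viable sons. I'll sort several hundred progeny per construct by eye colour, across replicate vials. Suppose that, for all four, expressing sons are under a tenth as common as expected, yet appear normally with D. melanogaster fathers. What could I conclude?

One thing to weigh is the YFP, since it sits beside the half of LHR that binds HP1. If it disrupted folding or binding, though, you would expect a failure to kill. All four fusions kill, so the tag would have to confer a new, hybrid-specific lethality on an otherwise inactive protein, which is unlikely. It would matter much more if one orthologue had come out negative.

Ubiquitous overexpression could also simply be toxic, but it would have to remove over 90% of sons, and the same driver and constructs leave sons of D. melanogaster fathers viable. Your driver-only and transgene-only hybrid brothers let you check that neither element alone is responsible.

You could therefore conclude that all four orthologues can kill hybrid males when overexpressed, reversing rescue by Lhr1, and that this requires the hybrid background. That suggests the activity is conserved and was present in their common ancestor. It doesn't show that they are equally potent or would all kill at native levels, because strong expression and near-complete lethality can hide quantitative differences. Ranking them would take weaker or native-level expression from the same landing site.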